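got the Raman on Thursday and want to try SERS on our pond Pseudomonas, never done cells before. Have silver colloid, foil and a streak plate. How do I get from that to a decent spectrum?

Wash the cells, mix them with concentrated colloid and dry a drop on the foil. Take a loopful of fresh colonies, ideally 24 to 48 hours old, without scraping up agar. Suspend in 1 mL of deionised water, spin at about 5,000 g for five minutes, wash twice and resuspend in 100 µL. Avoid saline and PBS, which leave crystals. Handle the isolate at containment level 2 unless you know it isn't P. aeruginosa.

Spin 1 mL of colloid at about 8,000 g for ten minutes and resuspend in 50 µL. Mix 10 µL with 10 µL of cells, then dry 2 µL spots on ethanol-wiped foil taped flat to a slide. Make colloid-only and cell-only spots too.

Check calibration on silicon at 520.7 cm⁻¹. Use 785 or 633 nm if available, starting around 1 mW under a microscope, with 10 second exposures over 400 to 1800 cm⁻¹. Try ten or more positions, including the rim. Bands near 730 and 1330, or around 660, that are absent from the blank are a good sign.

If the signal is weak, try fivefold more and fewer cells, then fresh colloid. Broad humps near 1350 and 1580 mean burning, so lower the power and move. Sharper bands near 1350, 1560 and 1600 that persist at low power may instead be pyocyanin, a pigment that even washed P. aeruginosa can release on drying. If you have no centrifuge, smear a little colony thinly on the foil and dry 5 µL of colloid on top.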